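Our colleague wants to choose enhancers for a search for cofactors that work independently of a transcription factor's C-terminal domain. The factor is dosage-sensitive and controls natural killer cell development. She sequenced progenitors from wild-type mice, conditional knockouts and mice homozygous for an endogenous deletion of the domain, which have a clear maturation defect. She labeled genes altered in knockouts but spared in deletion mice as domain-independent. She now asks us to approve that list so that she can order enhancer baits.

The order should wait until the list has been checked at near-normal protein levels. Deleting a domain that helps repress its own gene can double or triple the amount of factor. A target may then look independent simply because surplus weakened protein keeps it running. The maturation defect does not rule this out, and the cofactor search could end up using enhancers that do need the domain.

She should start crossing Δ/+ with +/− immediately, importing a germline null if necessary. This yields Δ/−, +/−, Δ/+ and +/+ in equal expected proportions. A parallel Δ/+ intercross supplies Δ/Δ, and her conditional knockout provides the complete-loss reference.

Before further sequencing, she should perform intracellular flow cytometry on stage-matched progenitors with an antibody that binds outside the deletion. Using geometric means, relative abundance is R = (mutant − null)/(wild type − null). Her existing reads can show whether the factor's own mRNA is elevated, which together with raised protein would suggest feedback.

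The list should come from comparing +/+ with whichever of Δ/Δ and Δ/− lies nearest R = 1. Unchanged protein would vindicate her choice of homozygotes, whereas a doubling or more will usually favor Δ/−. With a small excess, one copy may fall short, so she should also compare Δ/− with +/−.

Both mutants need phenotyping. A stronger defect with less protein in Δ/−, alongside nearly normal +/− mice, supports compensation. Any excess remaining in Δ/− could still conceal dependent targets.

She must also check whether knockout cells arrest earlier, by sorting without markers the factor regulates and comparing global expression or chromatin profiles. Genes altered only in knockouts should be reported separately, because they may reflect stage rather than retained function. The best bait candidates are those that stay normal in the mutant at matched dosage and change in knockouts at a matched stage.

Evidence for this compensation comes from one factor, and not every readout responds to dose, so her measurements should determine how much of the list changes.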